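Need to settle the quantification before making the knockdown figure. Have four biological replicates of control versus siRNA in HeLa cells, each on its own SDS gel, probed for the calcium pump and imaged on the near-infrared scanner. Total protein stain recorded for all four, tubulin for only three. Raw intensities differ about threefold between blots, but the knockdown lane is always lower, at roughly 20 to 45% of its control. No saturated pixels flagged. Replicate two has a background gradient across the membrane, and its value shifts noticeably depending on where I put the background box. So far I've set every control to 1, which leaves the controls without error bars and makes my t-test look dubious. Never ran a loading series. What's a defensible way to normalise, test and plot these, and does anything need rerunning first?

Normalise to total protein for all four replicates and test the log ratios. You probably need just one extra gel, a loading series. Run control lysate at 12.5, 25, 50, 100 and 150% of your usual load to check that both pump and stain respond proportionally, since unsaturated pixels don't guarantee that. Repeat the samples only if they fall outside that range.

For replicate two, use local median background from narrow strips above and below each band, or a lane profile baseline, and apply the same method to every blot. If reasonable settings still move the result by more than about ten percentage points, rerun that lysate and replace the value.

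Divide each pump signal by its lane's total protein, then calculate knockdown over control within each blot, which cancels the threefold differences. Run a two-sided, one-sample t-test on the four log2 ratios against zero. This is identical to a paired t-test on the logged normalised signals. Your doubt is justified if you used an unpaired test against a column of ones.

Plot the four ratios as points, with their geometric mean and back-transformed 95% confidence interval, and a dashed line at 1 for the control. It needs no error bar because the ratios already include its variation. Show a representative blot with its total protein stain, and leave tubulin out of the calculation.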